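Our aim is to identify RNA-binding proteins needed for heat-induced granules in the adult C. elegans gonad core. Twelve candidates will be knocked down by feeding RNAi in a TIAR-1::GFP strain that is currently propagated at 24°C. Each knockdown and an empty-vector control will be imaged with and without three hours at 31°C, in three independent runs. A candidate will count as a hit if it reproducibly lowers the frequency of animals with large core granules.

All animals entering the analysis will be raised at 20°C from hatching, with incubator readings kept for each run. Using the present culture temperature would push even the empty-vector group close to zero, leaving little room to detect a hit. Marker visibility at 20°C will be verified beforehand.

Worms will be heated 18–20 hours after mid-L4 and photographed without delay. Cores will be graded as large, small or negative against thresholds established from stressed and unstressed pilot animals reared at 20°C. Perinuclear P granules will be omitted, and oocytes will form a separate outcome.

A run will be accepted when large core granules occur in at least about 85% of heated empty-vector animals and no more than about 5% of unheated ones. Oocyte granules and hsp-16.2 induction cannot replace this criterion, as warm rearing leaves both intact. Failed runs will prompt a review of rearing records before any change in heat dose.

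Because the temperature effect is documented only under narrow conditions, the pilot will also include empty-vector worms grown at 24°C.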